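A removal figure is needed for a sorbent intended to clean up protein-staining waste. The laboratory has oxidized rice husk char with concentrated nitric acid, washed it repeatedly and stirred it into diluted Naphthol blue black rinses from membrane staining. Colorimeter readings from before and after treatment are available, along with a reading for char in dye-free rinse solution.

Those readings cannot yet show how much stain has left the water. Nitric-oxidized char may shed soluble fragments despite washing, and these apparently bind dye and push its band some 35 nm toward longer wavelengths. The colorimeter would count that dissolved stain as removed, even after you subtract the char-only reading. Evidence across feedstocks is thin, so test your own.

1. Stir char in dye-free rinse solution at the working dose, time and pH, then centrifuge. Treat browning as a warning.
2. Take full spectra of that liquid, treated waste and a char-free waste control. Subtract the first from the second, and compare peak position and shape with the third.
3. Check that stain added to the solid-free liquid gives its normal blank-corrected response.

Only if shape and response hold should you report 100 × (control concentration − residual concentration)/control concentration. If the band moves, document the leaching and shift and give no removal figure, even from the new peak. Quantification then needs a separately validated method, such as chromatography with spike recovery.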